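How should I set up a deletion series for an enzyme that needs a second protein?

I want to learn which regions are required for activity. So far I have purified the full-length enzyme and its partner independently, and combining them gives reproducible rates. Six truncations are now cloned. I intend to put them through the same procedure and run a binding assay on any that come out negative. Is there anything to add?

Best answer: A measured rate reflects how a protein was made as well as which residues it has. Partners can act as chaperones, and a truncation may need that protection as it emerges from the ribosome. Supplied later, the partner may bind without restoring activity. Full-length enzyme can hide this if the region you delete is what helps it recover.

The key addition is to co-express all six truncations, and full length, with the partner. Tag the enzyme's unaltered end, affinity purify, remove aggregates on a sizing column and quantify both components. Assay equal amounts of enzyme with partner titrated to a plateau, including partner-only and co-expressed dead-enzyme controls. Run your mixing series too, giving each series its own full-length reference.

Activity by either route shows that catalysis can proceed without the region, though cells may still need it. Two negatives suggest a requirement only if a well-behaved complex formed.

The chaperone explanation is inferred from limited evidence. To check it, slowly heat the enzyme with zero to two equivalents of partner while following light scattering. The partner should delay aggregation, and an unrelated protein should not.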